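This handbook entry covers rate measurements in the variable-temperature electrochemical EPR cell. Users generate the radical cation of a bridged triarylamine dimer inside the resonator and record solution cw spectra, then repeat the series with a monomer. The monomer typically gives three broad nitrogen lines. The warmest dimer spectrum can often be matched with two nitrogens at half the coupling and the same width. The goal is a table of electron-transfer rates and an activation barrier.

That match establishes neither negligible proton couplings nor fast-limit exchange. Hopping narrows unresolved proton structure by up to √2, while finite exchange adds broadening, 1/T₂ ≈ Δω²/(8k), where Δω is the angular frequency difference between sites and k is the rate. These effects may cancel, and nitrogen-only simulations can then fit poorly or overestimate k.

1. Compare monomer and dimer near-infrared bands. EPR narrowing alone cannot distinguish hopping from coherent delocalization, where this model does not apply.
2. Fit the resolved couplings of a monomer that includes the bridge, because the bridge can carry spin.
3. Record frozen-solution ¹H ENDOR of both radicals, for example Q-band Mims at 80 K. Matching spectra support transferring the monomer's couplings.
4. Simulate the ENDOR spectrum before trusting DFT, which can put excess spin on the bridge. If necessary, fit the core's spin fraction, preserving the DFT pattern within each fragment, and recalculate tensors with distributed point dipoles. These are traceless, so add contact terms, such as rescaled DFT values.
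5. Exchange the largest isotropic proton couplings alongside nitrogen, with each nucleus coupling only while the spin occupies its site. This is the essential change, because it lets hopping average the protons.
6. Refit the monomer's residual width at every temperature, using this same model with negligible exchange. Reusing the apparent width would count protons twice.
7. Fix those widths and fit only k to the dimer. Take the uncertainty from the rates that raise the root-mean-square deviation by 5%.
8. Measure a fully delocalized dimer of similar size. Exclude temperatures where it broadens from the Eyring analysis, because slow tumbling could be mistaken for slow hopping.
9. Repeat the fits without protons to measure your own bias. The procedure has had little testing, and the cancellation and bias direction are inferred from theory.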